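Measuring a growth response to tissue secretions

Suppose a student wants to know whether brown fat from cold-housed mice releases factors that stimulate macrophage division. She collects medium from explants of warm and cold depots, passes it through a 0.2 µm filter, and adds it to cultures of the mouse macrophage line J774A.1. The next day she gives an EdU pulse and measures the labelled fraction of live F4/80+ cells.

In digested cold-exposed brown fat, an F4/80+ gate also contains monocyte-derived dendritic cells, whose cycling can be mistaken for macrophage division. These wells contain only a macrophage line, and the filtered medium adds no cells, so the usual reading holds. The student should set the threshold with an EdU-free well, divide labelled cells by all live F4/80+ cells, and compare media across independent donor mice. A higher fraction, supported by rising cell counts, shows greater proliferation of these cultured macrophages.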